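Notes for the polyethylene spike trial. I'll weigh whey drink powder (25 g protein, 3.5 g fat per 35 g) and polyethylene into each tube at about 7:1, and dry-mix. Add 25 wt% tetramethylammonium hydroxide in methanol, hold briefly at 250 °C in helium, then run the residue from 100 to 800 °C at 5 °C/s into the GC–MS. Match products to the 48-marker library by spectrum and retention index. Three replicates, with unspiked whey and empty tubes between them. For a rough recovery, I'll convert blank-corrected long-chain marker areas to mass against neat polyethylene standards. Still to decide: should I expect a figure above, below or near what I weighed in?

I should expect a figure near what I weighed in, within the fairly broad scatter of a rough pyrolysis calibration.

The step that could plausibly lose polymer is the hot base treatment, since anything broken down and volatilised there would never reach the analytical run. But tetramethylammonium hydroxide works by cleaving and methylating polar linkages such as esters and amides. That puts PET and polycarbonate at risk, whereas polyethylene has only a saturated carbon backbone with nothing to hydrolyse. Heat alone won't do it either. Polyethylene melts at roughly 110 to 135 °C, but rapid chain scission needs around 400 °C or more, and helium excludes oxidation. After a brief hold at 250 °C it will have melted and stayed in the tube. The ramp to 800 °C will then crack it into the usual series of alkadienes, alkenes and alkanes.

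The matrix shouldn't push the figure much higher. The powder is 10% fat, so at 7:1 there is about 0.7 mg of fat per milligram of polyethylene. Fat can give some of the same hydrocarbons on pyrolysis, but the pretreatment converts it largely to methyl esters that are driven off beforehand. What remains contributes mainly at about C18 and below, and the unspiked whey lets me subtract any contribution to the long-chain markers. The protein, about 5 mg per milligram of polymer, will give nitrogen-containing products and some char, but it won't mimic that long-chain series. With polyethylene at one eighth of the sample, its signal should be well above background.

I'll go ahead as planned, using the same long-chain markers for samples and standards, keeping the areas within the calibrated range and scaling the blank to the whey mass in each tube. I'll report the mean recovery and the spread of the three replicates.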